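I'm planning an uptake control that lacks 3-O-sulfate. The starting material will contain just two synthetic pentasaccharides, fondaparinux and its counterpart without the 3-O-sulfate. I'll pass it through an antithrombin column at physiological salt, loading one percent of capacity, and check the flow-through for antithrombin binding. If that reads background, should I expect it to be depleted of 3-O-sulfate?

Overloading is the first thing to ask about, but your load is far below capacity.

You are letting one selective binder vouch for a whole modification, which fails when some molecules carry it in an unrecognised setting. Cellular heparan sulfate has that variety. An HS3ST1 knockout can lose antithrombin binding, show no other isoform transcripts, and still keep most of its 3-O-sulfate.

That error needs a second 3-O-sulfated form, and your mixture has none. Every such group is on fondaparinux, which antithrombin binds tightly, while its counterpart binds very weakly. So yes, expect depletion down to your assay's detection limit. Collect the flow-through, check binding as planned, measure the sugar concentration, and use it as your control.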